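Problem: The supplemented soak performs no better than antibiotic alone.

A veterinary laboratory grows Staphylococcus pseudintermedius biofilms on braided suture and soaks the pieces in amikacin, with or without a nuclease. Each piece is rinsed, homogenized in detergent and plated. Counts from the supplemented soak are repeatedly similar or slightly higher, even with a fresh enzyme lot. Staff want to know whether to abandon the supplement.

The telling detail is that only one group received an enzyme that can unglue this cluster-forming organism. Clusters can withstand homogenization even in detergent, and each grows into one colony. Reducing them from ten viable cells to one adds a full log10 to the count, enough to hide an additional 90% kill.

1. Set up vehicle (V), nuclease-only (E), amikacin-only (A) and combined (C) soaks. Plate the soak fluids and rinses as well as the sutures. Count any other species separately.

2. Calculate E − V from mean log10 counts. A positive value points toward dispersal. Zero does not rule it out, because released cells may have washed away.

3. Calculate (C − A) − (E − V) and its confidence interval. A negative result favours improved killing only if the nuclease inflates counts about equally with and without amikacin.

4. Image the surface, middle and base of the biofilm, since effects vary with depth. Compare cluster areas and single-cell numbers. Confirm loss of extracellular DNA with TOTO-1, using SYTO 60 for cells.

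5. Inspect the actual suspensions being plated, which is the most important check. If all are comparably dispersed, the concern largely disappears.

6. If they differ, wash out the amikacin and divide samples from every group. Give one half a short digestion or mild sonication, choosing an exposure at which counts level off and a dispersed control culture loses no viability. Confirm that particle sizes now agree, and compare the counts again.

The adjustment and recovery procedure rest on reasoning, so validate them on your sutures. Counts that remain equal at matched dispersion mean no detectable added killing. A lower total despite dispersal probably understates the benefit. Without these checks, report the recoverable CFU and say that cluster breakup could have obscured killing, without claiming that it did.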